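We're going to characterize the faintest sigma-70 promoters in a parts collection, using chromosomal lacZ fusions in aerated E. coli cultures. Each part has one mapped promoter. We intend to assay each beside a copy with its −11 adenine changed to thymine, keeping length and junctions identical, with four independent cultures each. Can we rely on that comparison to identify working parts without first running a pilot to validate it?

Yes, because each pair carries its own background. Write the intact reading as B + P, fragment background plus promoter activity. The mutant reads B + r, where r is any surviving activity. Subtraction leaves P − r, so a reproducible drop demonstrates activity, although it may understate the amount.

Subtracting the no-insert reading N instead leaves P + B − N. Since N can be around twice B, a working part can score zero.

Go ahead with the pairs, and list any part near N as unresolved until its mutant is assayed.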